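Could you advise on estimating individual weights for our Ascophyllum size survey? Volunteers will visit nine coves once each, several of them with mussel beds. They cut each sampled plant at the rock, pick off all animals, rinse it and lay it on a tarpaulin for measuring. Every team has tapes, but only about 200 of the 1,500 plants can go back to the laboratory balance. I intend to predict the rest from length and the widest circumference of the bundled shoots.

Your intended predictor is the right one. Maximum circumference becomes unreliable when attached plants must be remeasured over years and mussels bind their shoots. Shells then enlarge the bundle, and freeing the shoots damages the plants being followed, which justifies a less precise girth taken just above the holdfast. Your plants are cut and cleaned before the tape touches them, so there are no shells in the reading and no later visit to protect.

1. Measure length, L, to the longest tip. Gather all the shoots from one holdfast and measure maximum circumference, C.
2. Have the teams practise on the same plants until they use similar tape tension.
3. Choose the 200 laboratory plants to span all coves and sizes. Transport them in sealed bags, blot them and record fresh mass, B.
4. Fit ln(B) = a + b ln(L × C²), checking whether coves need different slopes.
5. Predict the remaining weights as exp(a + b ln(L × C²) + s²/2), with s² the residual variance.

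Switching to basal girth would only cost you precision.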